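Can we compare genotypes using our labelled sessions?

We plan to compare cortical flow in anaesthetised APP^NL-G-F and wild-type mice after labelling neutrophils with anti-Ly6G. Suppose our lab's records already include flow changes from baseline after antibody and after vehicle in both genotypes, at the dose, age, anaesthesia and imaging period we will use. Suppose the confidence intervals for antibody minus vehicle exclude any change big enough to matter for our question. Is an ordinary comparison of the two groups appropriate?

Yes, it is. The usual worry is that 0.1 mg/kg anti-Ly6G boosts cerebral flow in anaesthetised APP^NL-G-F mice, with no boost detected in wild-types, making the deficit look smaller. Results differ between labs, which is why each should check antibody against vehicle in its own animals. Your records are that check. They cover both genotypes under matching conditions, and the intervals rule out a meaningful shift, which says more than a nonsignificant test would. Keep those conditions, describe the check in your methods, and go ahead with the post-labelling comparison.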